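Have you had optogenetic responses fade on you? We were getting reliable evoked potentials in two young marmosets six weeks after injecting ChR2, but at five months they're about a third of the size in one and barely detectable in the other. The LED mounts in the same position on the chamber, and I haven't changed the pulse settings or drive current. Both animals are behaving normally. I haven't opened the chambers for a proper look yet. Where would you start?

I'd start by opening the chambers, because my best bet is that tissue has grown between the LED and cortex. Thickened dura, new membrane or bone can block much of the blue light within months, and ChR2 expression usually lasts well beyond this. I'd check in this order:

- Measure LED output with a power meter while it's off the animal, since unchanged current doesn't guarantee unchanged light. Clean or replace it if it's dim.
- Inspect under anesthesia. If the cortical vessels look veiled, have the tissue carefully thinned or removed, and consider a silicone artificial dura. Immediate recovery of the response would settle it.
- Compare the vessels and reporter fluorescence, if you have a tag, with your surgical photographs. Growth can shift the chamber relative to the injection site, so try moving the light a millimeter or two.
- Check electrode impedance and a sensory evoked response. If ongoing activity and sensory responses have also shrunk, suspect the electrodes or tissue beneath them.

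Run a short intensity series before and after cleaning, but avoid simply turning up the current for routine sessions, as that adds heat. If the surface is clear and responses remain weak, try a fiber and fresh electrode directly at the injection site. Failure there with weak fluorescence would point to lost expression or cells, calling for reinjection nearby or histology.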